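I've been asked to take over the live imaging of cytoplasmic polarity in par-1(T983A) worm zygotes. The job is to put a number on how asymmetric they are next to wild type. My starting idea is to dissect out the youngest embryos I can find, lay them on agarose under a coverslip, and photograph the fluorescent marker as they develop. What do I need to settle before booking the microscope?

I need to settle their age at mounting. Pads flatten embryos, and flattened embryos of this mutant can give erratic measurements. I can't predict the size or sign of that error, or trust a matched wild type to subtract it.

If pressure interferes while polarity is forming, I should see a shift or wider scatter on pads that is missing with spacers thicker than the egg. If handling or time outside the mother is responsible, young embryos should differ on both mounts. So I'll mount each genotype both ways, before and during pronuclear migration, and compare means and spreads.

I'll read everything at pronuclear meeting. The mutant gradient is shallow even after late mounting and fades further in mitosis, so mixed stages would muddle the comparison.

Should the early groups differ, I'll first try letting polarization happen in the uterus. For every genotype, I'll look in transmitted light immediately after coverslipping, before any fluorescence. Seeing two pronuclei won't qualify an embryo. I'll keep those between maternal pronuclear migration and meeting, and discard anything younger or ambiguous.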